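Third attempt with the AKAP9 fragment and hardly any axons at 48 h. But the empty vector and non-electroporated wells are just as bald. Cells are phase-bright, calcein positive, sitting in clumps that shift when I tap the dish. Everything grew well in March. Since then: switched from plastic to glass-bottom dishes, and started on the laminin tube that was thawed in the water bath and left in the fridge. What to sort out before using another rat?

Sort out the coating first. Live, loose clumps in every well mean poor attachment, so the fragment remains untested. Both changes could contribute, as glass holds coatings less well and warm-thawed laminin can gel.

1. Replace the laminin. Thaw it at 4°C and freeze single-use aliquots.
2. Coat the glass with 0.1 mg/ml poly-D-lysine for at least an hour, rinse three times with water and dry. Add 10 µg/ml laminin for two hours at 37°C, and keep it wet until plating.
3. Compare glass and plastic with old and new laminin, using spare neurons or NGF-primed PC12 cells. Look for firm attachment within hours and neurites by one to two days.

If only glass fails, acid-wash or plasma-clean it, or use polymer-bottom imaging dishes. Include a March-style plastic well with the next rat. Once controls grow, keep checking survival, since the Golgi-binding AKAP9 fragment can reduce viability over longer runs. For multi-day recordings, use fluorescently marked CRISPR knockout instead.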